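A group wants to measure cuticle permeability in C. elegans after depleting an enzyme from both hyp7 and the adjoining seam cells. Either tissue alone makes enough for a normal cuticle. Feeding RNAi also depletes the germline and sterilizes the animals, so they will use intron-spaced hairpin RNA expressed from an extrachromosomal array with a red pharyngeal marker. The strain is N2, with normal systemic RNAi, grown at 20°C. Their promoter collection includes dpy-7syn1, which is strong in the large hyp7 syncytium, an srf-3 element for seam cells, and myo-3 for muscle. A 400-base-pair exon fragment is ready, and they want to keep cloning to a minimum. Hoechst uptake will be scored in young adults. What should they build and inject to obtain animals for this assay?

Since either tissue alone makes enough enzyme, the knockdown has to be strong in both. An animal with depleted hyp7 and half-depleted seam cells could exclude Hoechst normally and make the enzyme look irrelevant.

The tempting shortcut is a single dpy-7syn1 hairpin, because double-stranded RNA can travel between cells in N2 and the seam lies right beside hyp7. But silencing exported from a transgene tends to be partial and variable, which is just what this assay cannot tolerate, though labs report mixed results on how well it spreads. Cell fusion doesn't close the gap either. Seam daughters join hyp7, while the cells that remain in the seam keep their own cytoplasm. Using myo-3 would leave both target tissues dependent on imported RNA.

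That same mobility could carry some silencing into the germline, even though repetitive arrays are poorly expressed there. Sterility is therefore a risk, but the feeding result doesn't make it inevitable, since leakage from the epidermis may deliver a much smaller dose. I wouldn't move to a sid-1 background on that possibility alone.

The array can also be lost during cell division, and a red pharynx doesn't guarantee its presence in the seam. Shared cytoplasm buffers hyp7 against this, whereas seam losses could leave some animals unaffected. That should lower penetrance without erasing the phenotype. The red marker is well separated from Hoechst and, unlike a rol-6 marker, does not alter cuticle collagen. The intron spacer helps keep the inverted repeat stable in bacteria and should simply be spliced out in the worm.

I would build the 400-base-pair hairpin cassette once, place it behind dpy-7syn1 and the srf-3 element in two separate plasmids, and inject both with the red marker into N2. The second promoter costs one extra cloning step, and the plasmids will normally join the same array. Score red young adults against their nonred siblings in two or three independent lines, and check that carriers remain fertile as those lines are established. I am fairly confident that this is the smallest dependable design, though less sure what fraction of carriers will stain.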